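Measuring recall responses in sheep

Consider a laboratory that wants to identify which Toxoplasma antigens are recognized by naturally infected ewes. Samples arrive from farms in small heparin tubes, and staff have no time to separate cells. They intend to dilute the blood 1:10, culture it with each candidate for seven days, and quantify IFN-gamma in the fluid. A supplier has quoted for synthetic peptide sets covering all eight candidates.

Cytokine accumulates in such cultures as rare memory cells divide and secrete under prolonged antigen exposure. Short peptides are probably digested too quickly in whole blood to sustain this, and recognized antigens may consequently score as negative.

The laboratory should instead purchase recombinant proteins low in endotoxin and use 5 µg/mL. Peptide sets belong in overnight assays or cultures of separated mononuclear cells.

Because the supporting human findings are tentative and mixed, first test a familiar antigen in each format, after one night and one week, in infected and uninfected ewes.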